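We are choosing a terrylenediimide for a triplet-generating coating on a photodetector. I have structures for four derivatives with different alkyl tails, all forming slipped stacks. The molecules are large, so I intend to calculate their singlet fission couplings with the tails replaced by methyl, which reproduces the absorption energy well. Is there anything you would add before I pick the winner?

Check first whether any tail lies over its neighbour's π core. In perylenediimides slipped far lengthwise and little sideways, such contacts can move couplings either way, up to about twofold, while absorption energies barely change. Methyl and hydrogen caps lose them and can pick the wrong winner. Retain each contacting tail through the atoms involved, at least to ethyl, in its crystal geometry. Transfer to your dyes is unproven, so compare trimmed and full-tail couplings at one cheap level, extending caps until they agree. Choose a winner only if its lead clearly exceeds the remaining discrepancy.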